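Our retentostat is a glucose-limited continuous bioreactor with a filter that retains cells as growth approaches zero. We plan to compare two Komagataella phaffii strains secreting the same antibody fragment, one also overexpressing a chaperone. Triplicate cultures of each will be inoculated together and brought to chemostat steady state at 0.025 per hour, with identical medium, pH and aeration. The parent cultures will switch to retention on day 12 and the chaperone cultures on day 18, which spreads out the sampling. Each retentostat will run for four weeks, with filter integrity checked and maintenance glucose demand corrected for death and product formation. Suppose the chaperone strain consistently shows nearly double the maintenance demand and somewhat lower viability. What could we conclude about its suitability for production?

Maintenance demand is inferred from glucose consumption per unit of living biomass as growth slows. Cells escaping through the filter would distort that balance, as would dead cells or carbon diverted into antibody fragment. The integrity checks and corrections cover these, and a modest viability difference could hardly produce a twofold error.

The cultures do, however, enter retention with different histories. At 0.025 per hour, the doubling time is about 28 hours, so the parent spends up to ten generations in the chemostat and the chaperone strain up to sixteen. Takeover by a new mutant is an unlikely consequence. A 10% growth advantage over five extra generations raises its relative abundance only about 1.4-fold, and rare mutants would not sweep all three vessels.

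Physiological change needs no such sweep, because many cells can respond at once. Steady biomass and residual glucose do not guarantee a steady cell state. Under prolonged slow, glucose-limited growth, K. phaffii can shift towards elongated, pseudohyphal and adhesive forms, and this state can persist. Six additional days allow more cells to switch. Altered shape and adhesion could affect energy use, survival and how representative the biomass samples are. Retention would then keep those cells in the vessel while growth became too slow to replace them, so four weeks need not erase the starting difference.

Chaperone overexpression could carry a real energy cost. Yet every chaperone culture also receives the longer pretreatment, so consistent triplicates would support either explanation equally well.

The result would not justify calling the chaperone strain less suitable for production. The confounding is certain, and the risk that it contributes materially is substantial, although its size cannot be predicted. Both strains should switch to retention after the same chemostat duration, with inoculation staggered to spread the sampling and morphology checked by microscopy at the switch. Only a penalty that persists under those conditions should be weighed against the strain's product yield.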